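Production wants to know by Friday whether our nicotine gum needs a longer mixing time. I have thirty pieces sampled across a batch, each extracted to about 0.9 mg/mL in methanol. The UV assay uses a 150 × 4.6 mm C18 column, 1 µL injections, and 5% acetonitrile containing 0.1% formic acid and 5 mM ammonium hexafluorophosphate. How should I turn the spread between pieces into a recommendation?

Your pairing of methanol samples with only 5 mM hexafluorophosphate stands out. When the retaining counterion is that dilute, a mere microlitre can change nicotine's peak shape from injection to injection, and the resulting integration scatter could be blamed on the mixer.

Use 20 mM instead, ideally with mobile phase as the final diluent. Failing both, inject 0.5 µL. Because columns may differ, check that six repeats of the strongest vial match in width, shoulders, tailing and area. Then assay the pieces, subtract the analytical variance from the total, and judge mixing on what remains.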